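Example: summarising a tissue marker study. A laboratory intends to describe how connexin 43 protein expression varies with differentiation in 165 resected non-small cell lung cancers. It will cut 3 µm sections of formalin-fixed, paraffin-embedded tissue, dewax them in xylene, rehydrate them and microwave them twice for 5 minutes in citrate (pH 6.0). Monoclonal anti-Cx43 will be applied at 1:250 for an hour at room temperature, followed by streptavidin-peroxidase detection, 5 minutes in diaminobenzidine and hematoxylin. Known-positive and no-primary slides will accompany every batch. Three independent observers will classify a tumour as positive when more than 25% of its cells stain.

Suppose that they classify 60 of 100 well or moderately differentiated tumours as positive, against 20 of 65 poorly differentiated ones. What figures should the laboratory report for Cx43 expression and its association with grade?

Formalin masks epitopes and retrieval restores them imperfectly, so it is natural to ask whether processing could have produced this pattern. To create a gap of nearly 30 percentage points, it would have to act very differently according to grade. Here all tumours undergo the same retrieval and staining, and variation in fixation unrelated to grade would tend to blur an association. The batch controls would reveal failed staining or background from the detection reagents. The counts can therefore be used as scored.

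Overall, 60 + 20 = 80 tumours are positive. The odds of positivity are 60/40 in the better differentiated group and 20/45 in the poorly differentiated group, giving an odds ratio of 3.4 (95% confidence interval about 1.7 to 6.5). Pearson's χ² is 13.5 with one degree of freedom.

The laboratory should report **Cx43 immunopositivity in 48.5% of tumours (80/165), falling from 60.0% in well or moderately differentiated cancers to 30.8% in poorly differentiated cancers (P < 0.001).**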